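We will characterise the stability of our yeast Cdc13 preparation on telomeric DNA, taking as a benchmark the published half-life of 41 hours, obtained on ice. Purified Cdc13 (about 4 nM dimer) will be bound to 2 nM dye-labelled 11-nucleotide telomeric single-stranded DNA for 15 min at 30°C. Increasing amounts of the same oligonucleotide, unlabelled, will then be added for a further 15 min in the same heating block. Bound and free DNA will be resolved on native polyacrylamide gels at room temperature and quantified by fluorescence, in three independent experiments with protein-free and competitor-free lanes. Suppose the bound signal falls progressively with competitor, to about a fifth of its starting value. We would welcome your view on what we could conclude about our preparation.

The benchmark was measured on ice, whereas your competition runs at 30°C. A 41-hour half-life predicts under 1% loss in 15 minutes, while your 80% loss implies an apparent half-life of roughly six minutes or less. That gap is several hundredfold, but warming by 30 degrees can accelerate dissociation enormously, and competitor may also actively promote exchange. Temperature could therefore account for the disagreement.

You could conclude that your Cdc13 binds telomeric DNA and exchanges it within minutes under these conditions, but not that the preparation is defective or less stable than the published one. To compare them, run chase time courses with excess competitor on ice and at 30°C, matching the published buffer and using cold gels.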